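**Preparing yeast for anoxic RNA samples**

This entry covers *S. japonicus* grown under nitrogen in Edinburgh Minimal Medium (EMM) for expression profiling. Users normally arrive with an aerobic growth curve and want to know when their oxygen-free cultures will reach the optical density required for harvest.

EMM without oxygen gives different results in different laboratories, for reasons still unidentified, although near-aerobic rates without added sterols are possible at 37 °C.

1. Preculture anaerobically in EMM, because inherited lipids permit temporary growth.
2. Subculture into oxygen-purged EMM at your intended temperature and record a pilot curve, since aerobic timings may not transfer.
3. Include aerobic EMM and anaerobic yeast extract with supplements (YES) to expose medium-specific failure.
4. If only those controls grow, adopt YES or buffered, supplemented yeast nitrogen base, as both have been tested anaerobically.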